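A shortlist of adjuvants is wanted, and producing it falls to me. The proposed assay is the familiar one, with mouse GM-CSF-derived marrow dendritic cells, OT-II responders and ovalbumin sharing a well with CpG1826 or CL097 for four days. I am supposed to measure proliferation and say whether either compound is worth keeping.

If I rushed this, I could cross off CpG despite its working in mice. Both compounds suppress T cell division in this assay.

I therefore want parallel wells with no inhibitor, 40 μM L-NMMA, 10 μM indomethacin and both, each with a matching antigen-only control. Inhibiting nitric oxide and prostaglandin production together brings back the most day-four division. I cannot claim both blocks are necessary, since fuller nitric oxide inhibition might suffice. Nor can I trust rescued wells to rank adjuvants. I will present the complete set and settle the shortlist by immunising mice.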